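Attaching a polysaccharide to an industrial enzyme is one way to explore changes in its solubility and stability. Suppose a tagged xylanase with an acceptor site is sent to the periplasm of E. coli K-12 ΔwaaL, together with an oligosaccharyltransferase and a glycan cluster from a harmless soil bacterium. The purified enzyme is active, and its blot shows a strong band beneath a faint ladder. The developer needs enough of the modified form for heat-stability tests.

The usual response is to adjust induction and grow more cells, which assumes that a host without O-antigen cannot interfere. Yet K-12 retains O-antigen genes that sometimes suppress foreign glycosylation severalfold or more, even without WaaL.

First measure conversion on an unsaturated anti-tag blot as whole-ladder signal divided by ladder plus unmodified signal, after background subtraction. Validate the ladder using glycan antiserum and a transferase-free control. High conversion needs no strain change.

If it is low, confirm glycan synthesis in a ligase-positive strain and check that the wbbH-wbbL block remains. Then try deleting that block by lambda Red recombination, excising the marker and sparing wecA and required precursor genes. Compare old and new hosts under identical plasmid and induction conditions. Measure purified conjugate sugar per litre as well, since making less xylanase can itself raise the fraction.

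The benefit is established for few glycans, and a cluster that borrows a deleted enzyme could suffer. Scale up whichever host yields more, and investigate glycan supply and expression balance if neither converts well.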